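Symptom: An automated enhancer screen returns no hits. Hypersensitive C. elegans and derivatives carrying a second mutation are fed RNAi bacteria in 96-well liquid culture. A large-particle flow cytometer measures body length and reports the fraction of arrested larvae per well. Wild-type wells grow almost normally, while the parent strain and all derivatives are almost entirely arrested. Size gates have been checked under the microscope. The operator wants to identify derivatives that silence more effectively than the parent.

Recalibrate the parent on closely spaced mixtures containing 100%, 85%, 75%, 67% and 50% RNAi bacteria. Bring RNAi and empty-vector suspensions to equal density, premix them by volume, and keep total food per well constant.

The current wells are saturated, but they may be only slightly above the knockdown needed for arrest. A modest cut can release nearly all the larvae. The customary twofold series across a plate may thus jump from complete arrest straight to none.

Screen at the richest RNAi mixture that leaves about 5–20% of the parent arrested. Hits can only raise that figure, so there is no need to find the midpoint. If arrest vanishes between two columns, try an intermediate mixture. Extend below 50% only when arrest persists at a high level there.

Feed derivatives and both corresponding single mutants from the same premix, include vector-only wells for each, and keep plates from overheating. Retest hits with another weak clone. This window is extrapolated from limited work on agar, so verify it on one calibration plate first.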